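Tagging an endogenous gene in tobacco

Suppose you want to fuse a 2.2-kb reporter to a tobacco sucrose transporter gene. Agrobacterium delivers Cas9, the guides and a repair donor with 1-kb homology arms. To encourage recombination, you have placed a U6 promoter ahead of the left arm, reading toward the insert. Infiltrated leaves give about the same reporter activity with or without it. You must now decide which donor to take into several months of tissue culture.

Concluding that U6 is useless here would mistake a result about one placement for a result about the promoter. U6 can do nothing at the left end of a donor yet raise knock-in severalfold from the right end.

Build a third donor with U6 outside the right arm, reading backward, antisense to the insert. In all three donors, flank the whole module with guide sites so that it is released from the T-DNA. Infiltrate with identical nuclease and guides, using an in-frame reporter containing an intron. After two days, divide each donor's activity by that of the promoterless donor. Run at least three independent experiments and advance the best design.

Do this before changing promoter class. Polymerase III may stop early, but the aim is to open the donor duplex, which may not need a complete transcript. Settling for the promoterless donor is also a gamble, because months of regeneration may yield no knock-ins.

The evidence on placement is narrow and the mechanism is unproven, so let your own locus decide which end to use.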